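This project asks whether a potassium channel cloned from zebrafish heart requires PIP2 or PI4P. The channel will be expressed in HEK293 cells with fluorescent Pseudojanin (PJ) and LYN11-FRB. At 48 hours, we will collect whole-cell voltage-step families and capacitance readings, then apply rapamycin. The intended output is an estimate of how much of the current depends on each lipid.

The primary analysis will compare current density before rapamycin with that of cells expressing dead PJ plus anchor. Unrecruited PJ is active and can nearly eliminate a sensitive current, a loss that normalising each cell to itself would hide. This does not occur with every channel or in every laboratory, so we will test for it directly.

We will select 10–25 cells per group by fluorescence, set no minimum current, and record two minutes after break-in. End-of-pulse and peak tail currents will be divided by capacitance. At each voltage, basal inhibition will equal 1 − (mean test density / mean dead-control density).

Channel-only cells will show whether the dead construct has effects of its own, and PJ without anchor will indicate the anchor's contribution. Each single-activity variant plus anchor will help separate PIP2 from PI4P effects.

If baselines agree, after/before ratios will be compared with time-matched dead controls. Otherwise, we will report the deficit, apply any rapamycin result only to the residual current, and measure surface and total protein to distinguish silent channels from absent ones.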